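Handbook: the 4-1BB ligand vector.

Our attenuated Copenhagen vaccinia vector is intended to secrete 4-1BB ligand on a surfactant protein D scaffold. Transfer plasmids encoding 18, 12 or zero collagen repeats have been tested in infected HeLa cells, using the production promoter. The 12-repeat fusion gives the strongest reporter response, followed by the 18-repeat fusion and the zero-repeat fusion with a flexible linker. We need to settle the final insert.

1. Build the 12-repeat and zero-repeat linker viruses together. Genomic expression can leave a collagen-containing favourite far behind, despite matching promoter and cells. This is documented for just one fusion partner, so test it here.
2. Do not rely on the 18-repeat design as backup, because both collagen versions could fail together.
3. Infect HeLa cultures side by side with titred stocks, matching dose and duration to isolate the insert's effect.
4. Select whichever virus's supernatant repeatedly reaches a fixed, unsaturated signal at greater dilution. That captures yield as well as potency.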